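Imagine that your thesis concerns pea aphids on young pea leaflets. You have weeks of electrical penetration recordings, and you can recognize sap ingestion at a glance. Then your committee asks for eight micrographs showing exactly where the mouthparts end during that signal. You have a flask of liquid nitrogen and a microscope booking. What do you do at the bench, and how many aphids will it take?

Use the leaflet as an umbrella. Have the aphid feeding upside down below it, watch for your signal, and pour the nitrogen on the side facing the ceiling. A direct hit is tempting, but it tends to fling the insect off and yank out the mouthparts. Even sheltered, they stay put only a third to half of the time, so eight pictures means 16 to 24 aphids, plus some for dissection mishaps. This is bench experience from smaller aphids on thin melon leaves, so test retention on pea before committing.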